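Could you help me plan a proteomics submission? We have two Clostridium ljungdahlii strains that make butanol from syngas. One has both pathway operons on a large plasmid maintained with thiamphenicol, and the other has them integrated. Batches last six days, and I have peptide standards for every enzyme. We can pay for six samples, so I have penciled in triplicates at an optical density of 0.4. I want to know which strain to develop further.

Spend those six samples on early stationary phase. Your strains could match during exponential growth and separate later, since plasmid expression can fade even under thiamphenicol. That late difference may be what makes one the better producer.

First follow density, pH and butanol in a pilot to find each strain's plateau. Then grow triplicates under the same pH regime, matching antibiotic exposure where resistance permits. Keep syngas available and harvest each culture as it levels off, before density drops.

Chill 15–50 mL, spin at 4,000 × g for 10 minutes at 4 °C, and freeze the pellets at −80 °C. Save the supernatants for butanol analysis. Report each enzyme in nanograms per microgram of soluble protein, with operon and pathway totals. Include a native carbon-fixation enzyme as a benchmark, remembering that it can vary too.

One harvest cannot tell you whether a low value faded or was always low. In either case, check for plasmid loss and deletions. Support for this timing is thin, so compare the ranking with final titers and follow the titers if they conflict.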